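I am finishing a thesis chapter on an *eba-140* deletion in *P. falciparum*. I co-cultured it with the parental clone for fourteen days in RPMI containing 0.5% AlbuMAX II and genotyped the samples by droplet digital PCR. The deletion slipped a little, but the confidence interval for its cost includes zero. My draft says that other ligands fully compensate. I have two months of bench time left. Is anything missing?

Test it in human serum before keeping that sentence. Losing this ligand can look almost harmless in AlbuMAX while carrying a severalfold greater cost in serum. The mechanism is unknown and the evidence comes from few lines, so find out for your clone.

1. From a common base, prepare your present medium and one containing 10% non-immune, blood-group-compatible serum instead of AlbuMAX. Run them simultaneously with the same red cells.
2. Maintain parent and deletion separately in each for two cycles, letting transient responses fade.
3. Combine synchronized rings equally in replicate wells. Take DNA on day zero and every 48 hours through day fourteen.
4. Using readings within a range validated on known DNA mixtures, fit ln(deletion/parent) against cycle for each well. Report the negative slopes as costs, and test whether they depend on medium.

Spend the remaining weeks repeating this with different serum and red-cell sources, including a second clone in both media. If both costs stay small, write that you detected little cost under these two culture conditions.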